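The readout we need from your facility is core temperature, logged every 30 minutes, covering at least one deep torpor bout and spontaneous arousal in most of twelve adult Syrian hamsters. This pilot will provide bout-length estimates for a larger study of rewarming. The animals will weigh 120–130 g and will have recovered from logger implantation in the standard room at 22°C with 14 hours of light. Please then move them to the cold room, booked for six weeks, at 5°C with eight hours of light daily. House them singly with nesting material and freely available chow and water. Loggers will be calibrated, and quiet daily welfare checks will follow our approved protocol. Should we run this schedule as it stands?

Let's start with whether the loggers would catch a bout. Deep torpor in a Syrian hamster lasts roughly one to four days, and rewarming takes two or three hours. Half-hourly readings would give only a rough rewarming curve, but they are ample for bout length. Six weeks comes to about 2,000 readings, which is a modest demand on a logger.

Would the housing prevent torpor? Single housing, nesting material, short days and 5°C are all suitable. These hamsters hoard food and eat between bouts, so free chow is appropriate, and 120–130 g is a reasonable adult weight. Quiet checks might occasionally provoke an arousal, but they shouldn't block hibernation.

What bothers me is the starting point. Fourteen hours of light at 22°C tells them it is summer, and their winter preparation only begins on the day we move them. They don't drop into deep torpor overnight like a fasted mouse entering a shallow bout. The melatonin signal has to lengthen, the gonads regress and brown fat builds up. Cold speeds that along, but I'd expect the first deep bout after something like six to twelve weeks, with wide variation and some animals never hibernating.

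Now put that against the booking. We need at least seven animals to enter torpor and come out again by day 42, so they must start by about day 38. That asks most of the group to be at or ahead of the early end of the range. We could easily finish with ten nearly flat traces, and any bouts we did catch would be first bouts, which tend to be short and could mislead the larger study.

So I wouldn't run the six-week schedule. I'd keep the same conditions but book sixteen weeks in the cold room, with the welfare approval and logger battery and memory covering that period, which is about 5,400 readings. That gives most of the twelve a realistic chance of completing a bout and arousing on their own.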